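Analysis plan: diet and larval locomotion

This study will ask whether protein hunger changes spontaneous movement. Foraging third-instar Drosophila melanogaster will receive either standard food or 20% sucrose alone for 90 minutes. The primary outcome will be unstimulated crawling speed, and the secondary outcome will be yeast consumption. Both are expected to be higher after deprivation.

The diet contrast alone cannot establish protein hunger, because this treatment also roughly doubles drinking, and water without protein restores near-normal crawling. We will therefore measure drinking and divide each treated batch between water and fresh 20% sucrose for 15 minutes, with identical rinses. Both halves will be compared with equally handled fed larvae. Recovery only on water will point to water balance or sugar load, and recovery in both to handling or time. Faster crawling will be reported as likely involving thirst, separately from yeast appetite.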